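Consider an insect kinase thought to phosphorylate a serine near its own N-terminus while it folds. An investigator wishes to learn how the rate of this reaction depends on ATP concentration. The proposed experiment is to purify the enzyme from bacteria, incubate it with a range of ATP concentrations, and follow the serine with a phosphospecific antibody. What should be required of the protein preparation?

The preparation must still be capable of the reaction, and an unoccupied site does not establish this. DYRK1A provides the known example. Expressing wild type in the cold lowers its Ser97 phosphate, but ATP then adds essentially none, even though the band shifts. Phosphatase-treated mature enzyme also fails. Cold-expressed Y319E and Y319D do gain the phosphate, most likely because the acidic residue stands in for a phosphotyrosine that must form first.

For another kinase, the corresponding strategy is worth trying but requires validation. Substitute glutamate or aspartate at each prerequisite phosphorylation site. Express these variants alongside wild type from a cold-shock vector, beginning with 1 mM IPTG for 24 hours at 6 °C. Purify them, incubate with and without 100 µM ATP for two hours, and blot for the specific phosphoserine and total kinase.

Wild type remains suitable if it readily rephosphorylates the site after dephosphorylation. Rates obtained with a variant should be reported as that variant's rates. Begin the ATP titration only with a preparation that is soluble, starts low in phosphoserine and clearly gains it.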